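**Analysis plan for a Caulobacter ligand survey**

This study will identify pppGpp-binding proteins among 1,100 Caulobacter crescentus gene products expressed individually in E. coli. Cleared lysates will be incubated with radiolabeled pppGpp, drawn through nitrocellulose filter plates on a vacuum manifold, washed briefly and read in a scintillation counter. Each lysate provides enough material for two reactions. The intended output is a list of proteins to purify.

**Allocation.** Every clone will receive one reaction without competitor and one with 100 µM unlabeled GTP. Filters retain host and overexpressed GTP-binding proteins along with any probe they hold. Identical duplicates would reproduce that interference, potentially leaving selective binders below threshold. Competition therefore belongs at the discovery stage.

**Scoring.** The response will be blank-corrected retained counts divided by input counts. Within each plate and condition, we will subtract the library wells' mean and divide by their standard deviation. A score above 2.5 in either arm will qualify a clone. Demanding agreement would exclude both newly exposed binders and genuine targets shared with GTP.

**Interpretation.** Clones qualifying with GTP will be provisionally called selective, subject to review of raw retention and purified-protein curves with competitors. This label will not imply selectivity at millimolar cellular GTP.

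**Pilot.** Support for this design is limited and comes from spotting assays. We will first adjust GTP, if needed, until empty-vector and GTPase counts fall while a known selective binder remains well separated.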